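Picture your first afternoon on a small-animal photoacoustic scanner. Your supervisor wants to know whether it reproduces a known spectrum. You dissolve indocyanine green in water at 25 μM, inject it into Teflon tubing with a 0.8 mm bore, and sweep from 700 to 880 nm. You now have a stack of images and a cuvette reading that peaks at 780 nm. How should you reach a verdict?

Inspect the tube's cross-section, and scan copper and nickel sulfate alongside it in identical tubes. This dye sticks to Teflon and seems to aggregate, so direct comparison can condemn a good scanner. Expect a ring, more nearly equal bands and a peak roughly 20 nm redder, though that figure is thinly supported. At each wavelength, multiply the background-subtracted, whole-tube signals by copper's cuvette absorbance divided by copper's signal. If nickel then matches its cuvette spectrum, and only the dye is ringed and shifted, look to the container.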